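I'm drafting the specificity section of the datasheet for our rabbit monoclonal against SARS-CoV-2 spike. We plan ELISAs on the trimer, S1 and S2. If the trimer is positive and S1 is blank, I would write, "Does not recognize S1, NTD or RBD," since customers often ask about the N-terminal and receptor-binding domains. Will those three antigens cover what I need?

Test NTD and RBD themselves before you print anything about them. An antibody can be blank on S1 while binding the trimer and NTD, even though NTD is part of S1. Nobody knows how far this extends beyond one pair of commercial fragments, so check yours by running all five antigens at equal molarity, coated and tag-captured, with controls that bind both S1 and each domain. Report each result by construct and format. If NTD is positive, write "binds isolated NTD," and claim an NTD epitope only after knockouts and competition on the trimer agree.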